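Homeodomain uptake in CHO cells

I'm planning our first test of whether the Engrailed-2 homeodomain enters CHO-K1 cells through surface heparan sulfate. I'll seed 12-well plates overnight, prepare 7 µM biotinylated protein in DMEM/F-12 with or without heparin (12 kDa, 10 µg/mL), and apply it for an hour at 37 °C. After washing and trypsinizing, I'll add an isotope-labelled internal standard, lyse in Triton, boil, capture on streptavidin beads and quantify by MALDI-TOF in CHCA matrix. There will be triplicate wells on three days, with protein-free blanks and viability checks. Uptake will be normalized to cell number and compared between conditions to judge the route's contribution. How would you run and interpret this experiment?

A homeodomain molecule in your medium meets heparin before it meets a cell, so what matters is how much remains free. At 10 µg/mL, 12 kDa heparin is about 0.8 µM, against 7 µM protein, or more than eight proteins per chain. Each chain has roughly twenty disaccharides and might hold, as a rough estimate, three to six homeodomains. Even with tight binding, a few micromolar protein could remain free throughout the hour. If that nearly saturates uptake, you would see little inhibition even if entry depended entirely on heparan sulfate. Crowded chains could also form aggregates that settle onto cells and raise the signal.

Protein left outside next meets trypsin. A homeodomain rich in lysine and arginine offers many cleavage sites, and its fragments will not count at the intact mass, so thorough digestion should deal with surface binding. Protein inside may be partly degraded during the hour, which means you measure intact accumulation, but that is a reasonable endpoint for this comparison.

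Lysis exposes the survivors to proteases and sticky surfaces. Your standard is already present, however, and provided it is the same biotinylated protein, it should share those losses and correct for capture and ionization. Boiling does not harm the biotin tag, and washing the beads should remove Triton. Your viability checks cover gross membrane damage. None of these steps needs altering.

I would make one change, replacing the single heparin dose with a series of about 10, 100 and 500 µg/mL, premixed with the protein, which reaches roughly a sixfold excess of chains. Judge inhibition where it levels off. I am fairly confident that the original dose risks understating the route. Strong suppression would support heparan sulfate involvement without proving it, since heparin could mask a protein surface used for other interactions, while uptake persisting in excess heparin would suggest another way in.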